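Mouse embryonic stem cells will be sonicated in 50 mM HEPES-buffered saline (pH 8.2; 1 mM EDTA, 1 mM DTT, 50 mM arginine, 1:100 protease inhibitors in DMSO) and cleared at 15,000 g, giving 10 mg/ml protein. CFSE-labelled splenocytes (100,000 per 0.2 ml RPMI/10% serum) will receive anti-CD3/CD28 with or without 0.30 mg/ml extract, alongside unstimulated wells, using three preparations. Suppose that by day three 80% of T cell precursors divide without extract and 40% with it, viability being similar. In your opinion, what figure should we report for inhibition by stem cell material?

Your assay was designed for additives in physiological solution, and it relies on their leaving the medium essentially unchanged. A lysate brings its buffer along, so that is worth calculating. Going from 10 to 0.30 mg/ml means 6 µl per well, or 3%. This adds 1.5 mM HEPES, 30 µM EDTA, 30 µM DTT, 1.5 mM arginine, about 0.03% DMSO and inhibitor stock at roughly 1:3,300.

Could that halve the response? The HEPES will barely move the pH, the DMSO is well below troublesome levels, and the arginine only roughly doubles a nutrient already present. The thiol is comparable to the mercaptoethanol routinely given to mouse lymphocytes. EDTA is far below the roughly 0.8 mM combined calcium and magnesium, although it can bind some trace zinc. That and the protease inhibitors are the least certain contributions, but at these dilutions in 10% serum, neither is likely to stop half the cells dividing. Wells with 3% lysis buffer would confirm this cheaply.

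CFSE analysis also relies on counting founders fairly, since dividing cells multiply their own representation. Your figures already refer to precursors, and similar viability argues against selective killing.

I would report about 50% inhibition of the fraction of T cell precursors dividing, from 80% to 40%, at 0.30 mg/ml extract. Calculate it for each preparation, allowing for any unstimulated background, and state that the comparator was stimulation without extract. Calling the activity unique to stem cells would require an extract from another cell type.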